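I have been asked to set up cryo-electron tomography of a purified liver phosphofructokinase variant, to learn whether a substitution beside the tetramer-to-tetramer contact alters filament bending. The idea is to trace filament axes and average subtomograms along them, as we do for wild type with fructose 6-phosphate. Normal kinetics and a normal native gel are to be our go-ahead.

Will I have any axes to trace? Ligand-free cystathionine beta-synthase P422L shows just dimers and a few tetramers on grids, even though its biochemistry can look normal. I can't assume my enzyme is exempt.

Before any tilt series, I need ordinary cryo-EM exposures of variant and wild type, identical in buffer, concentration and planned freezing conditions, with and without substrate. If wild type alone has filaments, my opening attempt will be single-particle blob picking of tetramers, boxed at 1.5–2 times their longest dimension, plus a larger pick for pairs, without helical symmetry. I'll freeze those four samples first.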